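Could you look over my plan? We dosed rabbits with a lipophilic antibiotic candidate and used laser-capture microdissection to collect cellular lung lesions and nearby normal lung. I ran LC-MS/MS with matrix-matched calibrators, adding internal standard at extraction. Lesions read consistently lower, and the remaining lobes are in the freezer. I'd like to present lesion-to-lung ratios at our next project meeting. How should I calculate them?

Start with those frozen lobes. Microdissection can under-measure lesions and lung by different factors, enough to reverse their order. Your calibrators and internal standard cannot show this, because they skipped sectioning and dissection.

From each rabbit, homogenize and assay normal lung and closely trimmed lesions. For each tissue, calculate f as the geometric mean of the per-rabbit ratios of microdissected to homogenate concentration. Multiply your raw lesion-to-lung ratio by f(lung) / f(lesion), carrying forward both uncertainties. Until then, tell the meeting that the drug reaches both regions and their ranking is unresolved.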